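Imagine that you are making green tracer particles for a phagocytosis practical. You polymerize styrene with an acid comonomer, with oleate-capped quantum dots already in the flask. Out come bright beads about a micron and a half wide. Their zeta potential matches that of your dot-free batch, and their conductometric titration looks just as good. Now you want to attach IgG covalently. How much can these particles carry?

You cannot tell yet. You might picture greasy dots hiding deep in the polystyrene, but they accumulate at its surface, probably by binding your carboxyls. Their oleate seems to keep the titration high, and capacity can fall without any change in zeta potential. For this route, pencil in two-thirds of the dot-free value, and for swelling, one-third. Those fractions are thinly supported, so check both of your batches in replicate.

The trick is to attach something you can cut off again. Take five milligrams and activate for an hour with excess EDC/sulfo-NHS in pH 5 MES. Leave them overnight in pH 8 phosphate with enough N-APPA, a disulfide reporter, that adding more changes nothing. Wash, then give them 45 minutes in 4 mM TCEP. Spin them out, rinse twice and read the combined liquid at 343 nm against a blank.

Multiply absorbance by milliliters and by a million. Divide by 8,000, by the path in centimeters and by the milligrams. That gives nanomoles per milligram. IgG will attach below that limit, so optimize its dose separately.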